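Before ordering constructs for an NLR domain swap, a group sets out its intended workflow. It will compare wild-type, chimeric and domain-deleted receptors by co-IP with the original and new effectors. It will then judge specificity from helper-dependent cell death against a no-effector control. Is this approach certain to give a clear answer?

Start with what puts an effector in the eluate. It can stick to beads or tag, associate with the integrated domain, or associate with the remaining receptor, directly or through other proteins. A swap replaces only the domain, leaving the other routes available. Indeed, in *N. benthamiana*, AVR-PikD accompanies both domainless Pikm-1 and the Pikm-1/OsHIPP43 chimera, without activating the chimera or detectably binding its purified domain.

Each route calls for a comparison at matched inputs. An unrelated bait with the same tag exposes sticking, so the group should add one. Once sticking is excluded, similar deletion and chimera bands establish that the remaining receptor is enough.

The reverse inference is not guaranteed: a weaker deletion band could reflect either a contribution from the new domain or misfolding of the deletion. Binding assays with the purified domain help to weigh these.

None of the routes implies signaling, so activation must be measured independently. That test is interpretable when the original effector activates the wild type and the chimera plus helper stays silent without effector. For the OsHIPP43 chimera, use Pikp-2, since Pikm-2 gives autoactivity.

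With those controls satisfied, the group should accept activation by the new effector alone as a switch, then test disease resistance separately.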